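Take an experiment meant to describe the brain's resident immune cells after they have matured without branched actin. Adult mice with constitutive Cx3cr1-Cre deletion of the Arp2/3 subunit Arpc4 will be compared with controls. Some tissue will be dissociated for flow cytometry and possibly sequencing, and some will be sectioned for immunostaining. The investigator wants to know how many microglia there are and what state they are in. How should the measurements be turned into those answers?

A flow count equals the cells present multiplied by the fraction that pass the gate. Counts are comparable between genotypes only if that fraction is similar.

In these adult mutants it is not. Their microglia become reactive but stay CD45-low, dividing into CD11b-high and markedly CD11b-low populations. If a fraction f of N cells is CD11b-low, the customary CD45-low, CD11b-high gate reports only N × (1 − f). Moving it toward higher CD45 because the tissue looks reactive does not recover them. The procedure follows from this.

1. A shift needs a reference, so stain a few mutants together with littermates, including Cre-only controls.
2. Selection must rest on markers the cells retain. Take live, single CD45-positive events and exclude CD3, CD19, Ly6C and Ly6G to remove lymphocytes, monocytes and neutrophils. Do not require the microglial markers P2RY12 or TMEM119, since both fall too.
3. Measuring f requires the whole CD11b range, so display it all and compare CD45 between genotypes. For background, first try the full panel minus the CD11b antibody.
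4. An average conceals two peaks. If a CD11b-low population appears only in mutants, give each population's share and intensities per mouse. If none appears and the customary gate holds the mutant cells, keep that gate. If CD45 rises, widen it and check cell identity.
5. Sequencing describes only what was collected. Sorting both populations is workable for bulk RNA. For single-cell work, you can collect all live CD45-positive cells and assign identity afterward, which suits the unsettled question of whether the dim cells are microglia or incoming macrophages.
6. Sections also need a denominator independent of CD11b, because most cells bearing the microglial marker IBA1 lack detectable CD11b in these mutants. Validate IBA1 against the nuclear marker PU.1 in mutants and controls, then score CD11b within IBA1-positive cells. Should IBA1 fail, first try PU.1-positive cells within the brain tissue proper.

Flow and histology recover and detect cells differently, so their proportions need not agree. Report each separately.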